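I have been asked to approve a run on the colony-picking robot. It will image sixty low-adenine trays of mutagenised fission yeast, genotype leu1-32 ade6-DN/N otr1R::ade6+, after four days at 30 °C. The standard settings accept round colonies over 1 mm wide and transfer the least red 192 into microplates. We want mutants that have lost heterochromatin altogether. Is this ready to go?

The shape setting seems harmless. The colour rule gives me pause, because it takes the tail of a distribution without knowing where a real positive falls. A machine will faithfully collect that tail even if the target sits well inside it and the outliers have another origin.

Where would a real positive fall? With ade6-m210, clr4∆ is faint pink or almost white. With ade6-DN/N, it can be definitely pink, though it has no H3K9 methylation left to lose. Paler colonies can't have lost more. They may be chaperone or transcription mutants, whiter for reasons still unknown, or may have silenced a pigment gene such as ade5. If there are enough of them, they will fill my wells and crowd out the mutants we want.

Those shades are qualitative, and other groups' results are mixed, so I need to see what our camera sees before approving anything.

I'll run a pilot tray with the parent and clr4∆, both ade6-DN/N, using the same agar, incubation and lighting. If clr4∆ reads pink, I'll set upper and lower redness limits around its colonies and pick within that window. Near-whites can go into a separate plate if anyone wants unusual regulators. Then I'll restreak the picks beside both controls and confirm the best matches by H3K9me2 ChIP at dg and tlh.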